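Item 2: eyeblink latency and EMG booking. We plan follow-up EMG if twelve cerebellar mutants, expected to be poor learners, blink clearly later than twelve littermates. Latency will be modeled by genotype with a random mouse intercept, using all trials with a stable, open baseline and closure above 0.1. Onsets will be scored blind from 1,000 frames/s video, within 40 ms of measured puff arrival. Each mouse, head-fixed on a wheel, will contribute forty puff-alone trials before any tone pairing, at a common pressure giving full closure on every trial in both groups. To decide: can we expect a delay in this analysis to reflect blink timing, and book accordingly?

The puff first has to travel down the tubing, but latency is referenced to measured arrival, so that transit cannot enter the result. It then evokes a blink, which in a trained mouse could be mixed with an anticipatory closure. That would make good learners look faster even with identical reflexes. Here all forty trials precede tone pairing, so the expected learning deficit has no such route into the comparison.

Next the blink becomes a video trace and must qualify for inclusion. If mutants blinked weakly, the 0.1 criterion could discard their smallest responses, and a smaller movement could appear to start later. But the common pressure gives full closure on every trial in both groups, so that criterion removes nothing. Squinting or wheel-related movement could cost some trials at the baseline step, though requiring a stable, open eye is what makes starting positions comparable, and the model tolerates unequal counts.

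The trace then becomes an onset time. One-millisecond frames are fine enough for a clear delay, and blind scoring keeps expectations out of the call. Mouse reflex blinks normally begin well within 40 ms, leaving room for a delayed onset, and closure need not finish in that window. A more slowly accelerating lid might be detected slightly later, and video cannot separate late muscle activation from sluggish mechanics. That is the question EMG would answer, so it gives me no reason to hold up the decision.

Finally, the onsets become a genotype estimate. The random mouse intercept keeps repeated trials from being counted as independent animals, leaving a proper comparison of twelve against twelve.

I would read a clear delay in this analysis as a real difference in the timing of lid movement. Keep the analysis as written, and book the EMG if the mutants are clearly later.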